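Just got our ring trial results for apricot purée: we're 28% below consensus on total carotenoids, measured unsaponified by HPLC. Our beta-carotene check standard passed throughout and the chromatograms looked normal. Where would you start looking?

I'd look first at extraction recovery, after a quick check of what went into your total. A passing standard shows that the instrument is stable, but it never goes through the extraction, and losses can leave a chromatogram looking normal.

1. Extraction may be incomplete. Wet, pectin-rich purée shields carotenes and esters from nonpolar solvents. Homogenise about 2 g with 20 mL portions of acetone or methanol/THF containing 0.1% BHT, plus a little magnesium carbonate, until pellet and solvent are colourless. More than a few percent in an extra extraction of your usual pellet implicates this step.

2. Your total may be defined differently. Apricot contains xanthophyll esters and cis isomers that are easily left unintegrated, plus substantial phytoene and phytofluene, which need about 286 and 348 nm. Check the scheme's definition and compare with other unsaponified HPLC results. Recheck dilution factors while you're there.

3. Pigment may be lost after extraction. Carotenes and esters redissolve poorly in methanol and can stick to filters. Dissolve the residue in MTBE before adding methanol, compare filtered with centrifuged portions, and evaporate under nitrogen below 35 °C. Even with MTBE, very apolar esters may precipitate over hours in a cold tray. If late peaks shrink while a vial waits, warm it to room temperature, mix and reinject. If they recover, run the tray at 20 °C, with BHT to limit oxidation.

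4. The calibration may be biased. If the check and calibrants share a stock, they share its errors. Prepare an independent stock and assign its concentration by absorbance, corrected for HPLC purity. Simple stock degradation would usually make your results high.

The quickest clue is your beta-carotene result against its own consensus, if reported. If that agrees, concentrate on the esters and what you summed. If it is also low, run the retained purée by your usual method, exhaustively, and spiked before extraction. A higher exhaustive result indicates poor extraction, while low spike recovery suggests handling losses. Good spike recovery doesn't clear extraction, because added pigment is easier to recover than native pigment.

If everything passes, review the sample's storage and mixing, then swap extracts with a laboratory that scored well.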